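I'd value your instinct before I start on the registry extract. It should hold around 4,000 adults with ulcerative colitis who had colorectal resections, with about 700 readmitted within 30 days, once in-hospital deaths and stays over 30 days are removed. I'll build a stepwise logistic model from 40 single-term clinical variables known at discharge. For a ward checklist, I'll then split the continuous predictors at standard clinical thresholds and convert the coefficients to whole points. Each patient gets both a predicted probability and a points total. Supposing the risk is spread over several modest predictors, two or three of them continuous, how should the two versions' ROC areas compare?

If this comparison ended up misleading despite clean checks, the likeliest hidden step would be the splitting of continuous predictors. A standard threshold can sit badly in a surgical colitis population: if nearly everyone is anaemic at discharge, that item barely separates patients. A large loss would require such a variable to carry much of the discrimination, however. With risk spread over several modest predictors, only two or three of them continuous, the damage is limited. A reasonably placed split keeps roughly half to two-thirds of a linear predictor's information, and the categorical predictors are untouched.

Stepwise selection could also flatter both versions, since areas calculated on the development data are optimistic. With about 700 events for 40 terms, that optimism is probably around 0.01 to 0.02, as a rough estimate. It is also largely shared, because both versions use the same selected variables and the thresholds are fixed externally. It should therefore have little effect on the gap.

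The points total should have a slightly lower ROC area than the predicted probability, by roughly 0.01 to 0.03, for example 0.66 against 0.68. Most of the loss will come from splitting, with little from rounding provided the point scale preserves the relative weights. The checklist should retain most of the model's discrimination.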